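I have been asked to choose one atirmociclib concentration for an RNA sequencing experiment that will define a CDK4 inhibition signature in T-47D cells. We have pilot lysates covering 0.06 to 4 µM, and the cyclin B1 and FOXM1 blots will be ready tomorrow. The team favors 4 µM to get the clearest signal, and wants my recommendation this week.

These proteins report where cells stop, running low in G1 and high in G2/M. Atirmociclib's few-hundred-fold margin over CDK2 and CDK1 may run out at 4 µM, so I expect a trough followed by partial recovery despite blocked growth. Sequencing there could mix other kinases' effects into our signature. That mechanism is only inferred, so I will check DNA content and treat RB-deficient cells too. I will recommend the lowest dose near the trough that reduces phospho-RB, produces G1 accumulation and leaves RB-deficient growth largely intact.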